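Identical conditions leave different candidates at different distances from their best, so an apparent inability may belong to the test.

The repair enzyme APE1 cuts DNA where a base is missing. If a peptide is attached there, the site seems resistant in standard buffer, yet it is slowly cut with less magnesium and mild acidity. The reason is unknown.

Similarly, fat cells adapted to 31°C can respire faster at maximum than controls, but measuring both at 37°C can conceal this capacity. That limit is also unexplained. The two cases share a pattern, with no known common mechanism.

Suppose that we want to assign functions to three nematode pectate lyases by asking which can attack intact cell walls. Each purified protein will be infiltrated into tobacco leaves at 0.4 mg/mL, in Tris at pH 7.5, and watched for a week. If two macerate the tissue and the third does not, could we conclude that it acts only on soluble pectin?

This inference turns failure under one condition into a property of the candidate, although a candidate outside its range fails too. The third lyase resembles the seemingly resistant DNA site, and pH 7.5 the customary assay temperature. We might invent a specialized function for an enzyme that simply prefers acid.

Infiltration pH can decide whether a pectate lyase macerates, so the result would show only failure in this buffer. Profile all three on 0.2% polygalacturonate with 0.1 mM calcium chloride, from pH 3.8 to 10. Dialyze each to its optimum, confirm activity, and infiltrate equal concentrations, each beside its own dialysate. Softening beyond that control would refute the proposed restriction, while continued failure by a demonstrably active enzyme would make it worth pursuing.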